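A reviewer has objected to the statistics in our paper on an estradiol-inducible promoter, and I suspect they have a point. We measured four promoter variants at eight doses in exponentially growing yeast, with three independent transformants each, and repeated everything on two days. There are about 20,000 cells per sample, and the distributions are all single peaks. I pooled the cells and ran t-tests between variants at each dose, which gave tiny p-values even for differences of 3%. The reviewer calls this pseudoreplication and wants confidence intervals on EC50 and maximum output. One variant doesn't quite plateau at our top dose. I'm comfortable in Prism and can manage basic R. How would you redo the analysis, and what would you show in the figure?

The reviewer is right: your independent units are the transformants, so n is three per variant. Reduce each sample to its median fluorescence, subtract background, and fit a four-parameter logistic curve for each transformant on each day, giving 24 curves.

In Prism, average the two days' logEC50 values for each transformant, and likewise log maximum output. Compare variants by one-way ANOVA with Tukey's test, then back-transform to report estimates and fold differences with 95% confidence intervals. If any curves are missing, use lmerTest in R with logEC50 ~ variant + day + (1 | transformant), giving each transformant a unique ID, followed by emmeans.

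For the variant that doesn't plateau, both maximum and EC50 depend on extrapolation. Check their profile likelihood intervals. If these are wide or open-ended, report output at the top dose and give EC50 as a lower bound. Adding two higher doses alongside a reference variant is the best fix, provided growth is unaffected. Don't force a shared maximum, since that is something you're testing.

Plot the dose responses on a log axis with transformant points and fitted curves, showing zero separately. Add EC50 and maximum panels with three points per variant and confidence intervals, and put representative histograms in the supplement. Expect the 3% differences to lose significance.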